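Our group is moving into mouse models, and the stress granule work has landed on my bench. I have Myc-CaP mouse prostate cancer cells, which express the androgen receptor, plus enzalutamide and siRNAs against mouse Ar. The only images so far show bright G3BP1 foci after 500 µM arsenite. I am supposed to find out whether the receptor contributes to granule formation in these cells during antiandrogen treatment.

The existing images tell me that the stain works, but I cannot use that dose for the comparison. In human prostate cells, AR knockdown only slows assembly, and the effect is lost beyond about 100 µM. I need stress so mild that granules appear only after enzalutamide has lowered the threshold. The numbers rest on one human line and one siRNA, so I must establish them afresh in mouse cells.

1. I will give control-siRNA cells 10 µM enzalutamide or vehicle for 24 hours, then 0, 10, 20, 50 or 100 µM sodium arsenite for 60 minutes.

2. I will pick the lowest dose with clear granules in drug-treated wells and background levels in vehicle, perhaps 20 µM. The midpoint of the vehicle curve would be too high. Enzalutamide alone must also be at background, and if arsenite alone gives foci, I will go lower. If no dose separates the groups, I cannot assume that this line is sensitized.

3. I will pretreat knockdown and control cells in the same way, add the chosen dose, and fix parallel wells at 30, 60 and 75 minutes, moving those times if the controls run fast or slow.

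4. My main comparison will be the granule-positive fraction under both agents. A shortfall at 30 and 60 minutes that fades by 75 means delayed assembly. It would not make AR essential.

5. I will use strong arsenite just to confirm that both groups can assemble granules, and blot for AR, G3BP1, YTHDF3, YB-1 and CAPRIN1. Only AR should fall.

6. I will repeat with an independent siRNA and then with an AR degrader, checking that the protein goes while the mRNA stays. Since siRNA removes both, normal assembly after degradation would point to the transcript.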